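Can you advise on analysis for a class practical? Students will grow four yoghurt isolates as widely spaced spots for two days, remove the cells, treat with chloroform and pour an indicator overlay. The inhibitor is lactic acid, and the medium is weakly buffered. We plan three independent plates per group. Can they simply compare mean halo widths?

Whenever liquid is added before a measurement, I ask whether it could carry off something lying loose on the surface. That happens to aerogel implant sections, which can wash off slides during staining and mimic resorption. In overlays, poorly diffusing peptides apparently get swept into streaks and distant patches, making both zone size and source unreliable.

For that to happen, however, the inhibitor must remain on top. Lactic acid is small and water-soluble, and will have diffused well into the agar during growth. Pouring has no concentrated surface deposit to relocate, so expect ordinary halos centred on their producers.

Go ahead with your analysis. Have students measure from footprint edge to halo edge, treat each plate as one replicate, and report each isolate's mean and spread.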